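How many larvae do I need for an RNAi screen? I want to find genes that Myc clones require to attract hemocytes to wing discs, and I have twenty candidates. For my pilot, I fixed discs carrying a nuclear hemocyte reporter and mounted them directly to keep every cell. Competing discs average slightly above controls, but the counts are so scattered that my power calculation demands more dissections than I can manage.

Calibrate a gentle wash protocol first, then redo the power calculation. Your pilot includes a variable load of hemocytes that cling loosely to any disc. Recruited cells appear to hold tighter, so losing more cells from controls is exactly what exposes the effect you want to screen.

1. Fix in 4% paraformaldehyde for 30 minutes at room temperature.
2. Mount control and known recruiting discs after each of zero to five 10-minute washes in PBS with 0.1% Tween-20, rotating gently.
3. Plot counts against wash number. Pick a point, probably three or four, where controls are low and consistent while recruiting discs retain cells.
4. Lock that protocol and estimate the variance from independent larvae. Size the screen for the smallest reduction you care about.

Include both controls in every batch. Harsh washing can leave everything bare and make an inactive RNAi resemble a hit. Report wash-resistant hemocytes per disc, with wash number, duration and agitation. Not every lab sees this separation, so verify it before setting up twenty crosses.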